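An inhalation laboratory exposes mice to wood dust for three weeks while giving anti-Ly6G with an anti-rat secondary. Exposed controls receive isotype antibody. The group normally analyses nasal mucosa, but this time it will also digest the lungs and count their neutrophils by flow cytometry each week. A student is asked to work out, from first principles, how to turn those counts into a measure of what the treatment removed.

Begin with what a neutrophil gate contains. Let a control tissue average P Siglec-F+ cells and N Siglec-F− cells. If treatment removes fractions a and b respectively, the treated tissue holds P(1 − a) + N(1 − b). The overall fractional loss is therefore

D = (Pa + Nb) / (P + N) = fa + (1 − f)b,

where f = P / (P + N).

Even with f known, this is one equation with two unknowns. For an imaginary tissue with f = 0.25, D = 0.25 could mean that both subsets fell by a quarter, or that one vanished while the other was untouched. Those experiments test different things. D suffices only when a and b are similar or one subset is negligible.

In the nose, weeks of treatment can keep a high while b fluctuates. The evidence is limited and inconsistent across laboratories, and lung may behave differently, so measure both quantities in each organ.

1. Because a, b and f can change, collect nose and lung separately on days 7, 14 and 21, including naive baselines.
2. Because vascular cells inflate N, especially in lung, where they may contribute about half, inject fluorescent anti-CD45 intravenously shortly before euthanasia.
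3. Because masked Ly6G mimics cell loss, stain it intracellularly after surface staining, fixation and permeabilisation.
4. Count live, single, injection-label-negative CD11b+ Ly6G+ leukocytes on either side of a Siglec-F fluorescence-minus-one boundary. Exclude Ly6G− eosinophils, and never dump Siglec-F or CD11c.
5. Check that control Siglec-F+ neutrophils are comparatively high in CXCR2, CD11c and CD49d and low in CD62L.
6. Estimate a = 1 − mean treated Siglec-F+ count / P, and likewise b using N, always with same-day controls.

Report 100a and 100b with confidence intervals, counts, frequencies and totals. Each must meet the success criterion independently, since a surviving subset remains untested.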